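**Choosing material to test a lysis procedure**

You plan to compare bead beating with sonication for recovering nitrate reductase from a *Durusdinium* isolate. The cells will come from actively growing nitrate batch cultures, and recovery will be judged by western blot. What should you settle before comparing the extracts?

Secure a band first. Nitrate-grown *Breviolum minutum* SSB01 and *Symbiodinium microadriaticum* RSStyP-A can blot blank despite sound technique. Starving and refeeding solves this in both, but your isolate needs checking.

Halve three cultures. Keep one set normally, and give the other four nitrogen-free days, then 500 μM nitrate in light without ammonium. Harvest both sets three and six hours later. Blot equal protein, with purified plant enzyme and cytochrome f as controls.

If neither set shows a band near 110 kDa, examine blotting, extraction, antibody and induction. If routine cells consistently show it clearly, use them. If only refed cells do, compare lysis procedures on those.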